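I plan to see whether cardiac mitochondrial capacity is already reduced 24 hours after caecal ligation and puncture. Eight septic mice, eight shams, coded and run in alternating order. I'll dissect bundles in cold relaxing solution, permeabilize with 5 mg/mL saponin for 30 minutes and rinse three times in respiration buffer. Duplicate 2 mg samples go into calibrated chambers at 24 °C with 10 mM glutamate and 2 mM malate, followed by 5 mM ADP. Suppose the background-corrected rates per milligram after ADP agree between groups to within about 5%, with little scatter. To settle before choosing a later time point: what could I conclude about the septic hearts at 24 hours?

At face value, matching rates would mean that ADP-stimulated respiration on complex I substrates is preserved at 24 hours. That reading depends on the mitochondria surviving preparation, so could they have lost cytochrome c through a damaged outer membrane?

At the usual saponin concentration, about 50 µg/mL, this is a small risk, because saponin preferentially attacks the cholesterol-rich sarcolemma. But 5 mg/mL is a hundred times that. Thirty minutes at this dose is likely to breach mitochondrial membranes, and three rinses would carry released cytochrome c away. Treating both groups alike doesn't rescue the comparison: both could fall to the same low rate, set by detergent damage, hiding a septic deficit. Tight scatter would fit that too.

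I therefore couldn't conclude that capacity is preserved, or justify moving to a later time point. I'll check whether 5 mg/mL was meant to be the stock, use 50 µg/mL, and confirm a strong ADP response with little further rise (roughly under 10–15%) on adding 10 µM cytochrome c. The 24-hour comparison needs doing under those conditions first.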